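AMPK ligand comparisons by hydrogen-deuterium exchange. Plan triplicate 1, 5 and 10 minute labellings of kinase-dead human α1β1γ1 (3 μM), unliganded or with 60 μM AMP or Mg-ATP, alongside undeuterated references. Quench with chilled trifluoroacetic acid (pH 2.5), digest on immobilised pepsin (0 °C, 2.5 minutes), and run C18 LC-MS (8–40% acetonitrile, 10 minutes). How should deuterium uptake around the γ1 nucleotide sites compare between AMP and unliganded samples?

I need to ask what separates these samples besides AMP binding. Back-exchange is my first thought, since digestion and chromatography might remove roughly a quarter to a half of the label, and undeuterated references cannot correct for that. But I am comparing each peptide with itself after the same quench and gradient, and acid unfolding releases the nucleotide. The loss should therefore shrink both values proportionally without reversing their order. Nor should 60 μM AMP shift the pH of buffered labelling solution enough to alter intrinsic exchange.

Next I wonder whether the unliganded protein is really empty. The γ1 subunit holds AMP tightly at site 4 and can carry it through purification, so that site may look similar in both samples. To erase the whole difference, though, the exchangeable sites would also have to remain filled, which is unlikely after ordinary purification.

Is enough AMP added? Three sites on 3 μM protein consume at most 9 μM, leaving over 50 μM free. Provided that concentration is maintained in the D₂O, it should largely fill a site with low-micromolar affinity and partly fill a weaker one.

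I therefore expect lower deuterium uptake with AMP in peptides around the γ1 nucleotide sites, because binding stabilises their hydrogen bonding and reduces local opening. Protection should be clearest around exchangeable site 3, with a variable contribution from site 1 and possibly little change at site 4 if it was already occupied. Its size will vary by peptide and labelling time, while most distant regions should change less.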